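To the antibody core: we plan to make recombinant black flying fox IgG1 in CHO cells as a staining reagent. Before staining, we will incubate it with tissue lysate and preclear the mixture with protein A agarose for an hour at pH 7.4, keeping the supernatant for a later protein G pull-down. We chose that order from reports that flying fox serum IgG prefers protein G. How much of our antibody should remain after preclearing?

Possibly very little. Your scheme depends on one defined molecule ignoring a surface because a mixed population tends to favour another. Measurements on a population blur the differences within it, so they cannot promise that any given member will stay unbound.

Those reports concern serum, which may carry several subclasses, and your reagent is purely IgG1. The preclearing beads are likely to take it out, along with any antigen it has bound. The later pull-down would then look weak or empty, and you might conclude that the tissue lacks the target.

Recombinant black flying fox IgG1 is captured by protein A as well as by protein G, and either can be used to purify it. Whether subclass mixture explains the contrast with serum is still untested. We also can't give you a percentage for your bead volume and incubation.

Plan around the subclass you actually have. Preclear the lysate first, remove all the beads, and only then add the antibody. You can use protein A for the pull-down itself. In a pilot, run the input, unbound fraction and bead eluate on a reducing gel and follow the heavy chain near 50 kDa, which should move from the solution onto the capture beads.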